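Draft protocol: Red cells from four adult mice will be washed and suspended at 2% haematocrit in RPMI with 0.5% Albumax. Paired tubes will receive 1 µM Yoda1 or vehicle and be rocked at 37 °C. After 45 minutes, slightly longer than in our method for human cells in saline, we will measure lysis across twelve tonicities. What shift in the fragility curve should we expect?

Comments: The only endpoint is inherited from a system known to respond briskly. A slower system may be fully capable and still show nothing by then. Brain barrier layers grown from mouse embryonic stem cells, for example, seem leaky on the two-day schedule of many human models, yet seal in about a week. Why they lag is unknown.

Here the brisk system is human cells in saline, and the risk is concluding that mouse cells ignore Yoda1. The particular reason for concern is the medium. Human cells given 1 µM dehydrate within 30 minutes in saline with 2 mM calcium, whereas in RPMI/Albumax they match vehicle for about 3 hours and separate only at around 6. RPMI's low calcium probably explains this.

I therefore suspect that you would see little or no shift at 45 minutes. Mouse cells may keep different time, which a pilot should settle:

1. Sample at 0.5, 3, 6 and 24 hours, with vehicle tubes from the same mouse.
2. As the intended positive control, give the same dose for 30 minutes in buffered saline with 2 mM calcium.
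3. Read an early shift in saline alone as an effect of the medium. If neither condition ever shifts, check the drug and assay with human cells.
4. Set the final endpoint after the onset that you find.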